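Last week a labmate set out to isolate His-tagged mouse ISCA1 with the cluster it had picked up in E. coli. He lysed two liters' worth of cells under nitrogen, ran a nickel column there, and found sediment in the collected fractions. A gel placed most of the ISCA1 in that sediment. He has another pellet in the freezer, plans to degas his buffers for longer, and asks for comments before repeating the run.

Longer degassing assumes that oxygen caused the loss. Yet this protein can precipitate under anaerobic conditions and come through a cold, open-bench purification soluble, with close to one transferable [2Fe–2S] per dimer. Its relative ISCA2 does well anaerobically, so the choice is specific to the protein. Reports are not consistent, and he should test it himself.

He should split the remaining pellet between air and nitrogen, changing nothing else, and look at the UV-visible spectra first. An air-exposed protein can stay loaded even though its cluster has changed type or site, so a mismatch means defaulting to nitrogen and exploring other buffers.

With matching spectra, he should keep whichever route delivers more cluster. That amount is half the moles of soluble monomer multiplied by the lower of iron and sulfide per monomer.

Should the nitrogen half fail entirely, he needs an independent check of cluster type, such as Mössbauer spectra of induced and uninduced cells grown on ⁵⁷Fe. Later transfer assays belong under nitrogen in every case.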